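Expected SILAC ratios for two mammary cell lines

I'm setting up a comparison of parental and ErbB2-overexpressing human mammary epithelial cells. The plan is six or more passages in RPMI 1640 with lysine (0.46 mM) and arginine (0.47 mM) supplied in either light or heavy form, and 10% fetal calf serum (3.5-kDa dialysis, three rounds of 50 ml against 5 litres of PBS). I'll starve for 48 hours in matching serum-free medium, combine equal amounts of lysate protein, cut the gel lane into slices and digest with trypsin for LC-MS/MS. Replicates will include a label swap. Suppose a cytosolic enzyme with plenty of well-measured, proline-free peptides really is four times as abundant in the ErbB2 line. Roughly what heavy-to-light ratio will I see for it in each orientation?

Let's follow a cell through the heavy culture. For six or more passages, it builds protein from heavy lysine and arginine while its original light protein is diluted and degraded. Could serum keep supplying light amino acids? Three roughly hundredfold dialysis steps give up to a millionfold reduction, so even imperfect equilibration leaves very little. Digested serum protein contributes a little more, but we would need about 10% light contamination to pull a ratio of 4 down to 2.6. A rough 1–2% is more plausible, giving about 3.6–3.8.

Next, our cell spends 48 hours without serum. It slows its growth and recycles more protein, but that protein is already heavy, and so is the matching medium. Starvation therefore doesn't undo the labelling. It could change the enzyme's abundance differently in the two lines, so we are measuring the starved state, but we have no particular reason to expect it to erase the stipulated fourfold difference.

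Our cell may also convert heavy arginine into proline, splitting the heavy signal of proline-containing peptides. We have plenty of proline-free peptides, so we can quantify without that loss. Once we mix equal amounts of protein, both forms share the gel, digestion and recovery losses.

We should see a heavy-to-light ratio of about 4 when the ErbB2 line is heavy, perhaps slightly under, and about 0.25 when the parental line is heavy. Both describe the same fourfold difference per unit of total protein.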